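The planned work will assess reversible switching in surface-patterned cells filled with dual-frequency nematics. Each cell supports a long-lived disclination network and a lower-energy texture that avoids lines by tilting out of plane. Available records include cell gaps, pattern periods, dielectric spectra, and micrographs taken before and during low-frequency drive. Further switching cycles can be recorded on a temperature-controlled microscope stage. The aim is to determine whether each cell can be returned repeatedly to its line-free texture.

Micrographs that look blank under low-frequency drive arise because positive dielectric anisotropy turns the bulk director upright. The network's structure can survive this reorientation, since an energy barrier separates the textures, and the grid can partly return at zero field. Higher voltage does not dependably help. Existing field-on images will therefore not count as evidence of erasure, and new cycles will follow these steps.

1. We will read the crossover from dielectric data at the working temperature and choose sweep limits that bracket it, allowing for its rise on warming.
2. We will sweep downward through the crossover at constant, moderate voltage. This is the essential step, because strong director fluctuations there destabilize the lines. For a crossover near 1.7 kHz, we will use 5 kHz to 1 kHz at 8 Vrms.
3. We will initially allow tens of seconds, slowing the sweep or raising the voltage if lines persist. Thicker cells need somewhat more voltage. Increases will be small, since heating scales roughly as frequency times voltage squared.
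4. We will hold below crossover until alignment is mostly vertical and no lines remain, then remove the field.
5. We will score the relaxed texture with and without polarizers. Periodic grid patches will count as failure, while a few boundaries between shifted domains will not. Lines required by anchoring defects cannot be erased and will be logged separately.
6. We will rewrite the network and repeat. For crossed, periodically rotating patterns, low-frequency drive will be followed immediately by drive well above crossover at roughly 14 to 20 Vrms. This restores the square grid, whereas high frequency alone would create a diagonal network.

Support for this procedure is qualitative and limited to gaps of about 3 to 5.5 µm. Failure rates and the best sweep speed are unknown, and very long low-frequency holds remain a possible alternative. We will therefore report each cell's fraction of successful resets alongside its drive settings and temperature.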